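A biosensor designer would naturally assume that a working sensor plus a mitochondrial targeting peptide makes a mitochondrial sensor. Yet one NADPH sensor with a long internal linker works when purified but fails to accumulate in mitochondria. For unexplained reasons, a shorter linker permits delivery. More generally, having a functional probe does not establish that it samples the intended compartment.

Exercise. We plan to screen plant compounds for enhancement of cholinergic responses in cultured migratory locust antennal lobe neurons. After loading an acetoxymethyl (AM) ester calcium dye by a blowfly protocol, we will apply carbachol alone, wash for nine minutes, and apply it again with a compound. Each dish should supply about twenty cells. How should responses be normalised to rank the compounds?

Solution. Normalising presupposes that the light comes from the place of interest, since probe located elsewhere adds brightness without information. The undelivered sensor's counterpart is dye caught in internal compartments, and this time the cytosol is the desired location. Locust neurons in culture rapidly sequester several common AM dyes and also pump them out. Because the compound always comes second, progressive loss would conceal enhancement and could suggest inhibition. Drift correction cannot restore the missing signal.

As with the sensor, change the probe first. Start with Cal-520 AM, which works well in these neurons, using 8 µM for 90 minutes at 30 °C. Confirm that two carbachol-only pulses match, and close each recording with the ionophore calcimycin at 5 µM to verify that the dye reports calcium. After background subtraction, calculate the fractional change from baseline, ΔF/F. Express each response as 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F), and rank compounds by the increase between pulses.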